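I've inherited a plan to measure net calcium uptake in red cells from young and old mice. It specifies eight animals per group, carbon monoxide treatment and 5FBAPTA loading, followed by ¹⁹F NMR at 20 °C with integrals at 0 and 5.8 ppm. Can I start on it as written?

The calculation equates what is detectable with what is present. That fails whenever some variant gives no signal. I remember that cells can lose all antithrombin binding yet keep most of the sugar modification it supposedly reports, because it recognizes only certain versions.

My unseen variant would be chelated calcium outside those integrals, making uptake too low at both ages. Human red cells hide roughly a third of theirs at 20 °C, probably as chelator–calcium bound to protein. Mouse cells may too, but I can't borrow the number.

First I'll wash cells in calcium-free saline, lyse them by freezing and thawing, and compare spectra at 20 and 37 °C. Should the warmer one show a broad peak near 7.3 ppm, increased by ionophore pretreatment, I'll adopt warm lysates throughout and include that peak as calcium-bound.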